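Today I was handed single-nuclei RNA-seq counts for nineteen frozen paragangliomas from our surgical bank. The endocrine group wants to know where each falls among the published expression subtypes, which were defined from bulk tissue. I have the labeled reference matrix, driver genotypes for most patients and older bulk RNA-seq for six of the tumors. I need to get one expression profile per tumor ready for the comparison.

These counts come from whichever nuclei survived extraction from one fragment. Fragments differ, as do cell types in recovery and RNA content, so pooling everything need not reproduce bulk and could drag a tumor toward references with similar normal cells. I will therefore sum raw counts only from nuclei that markers and inferred copy-number changes identify as neoplastic. Diploid sustentacular cells stay out too. That profile gets the deciding vote, and an all-nuclei sum serves as a comparison. Since other labs report mixed results, I must test both against my six bulk partners.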